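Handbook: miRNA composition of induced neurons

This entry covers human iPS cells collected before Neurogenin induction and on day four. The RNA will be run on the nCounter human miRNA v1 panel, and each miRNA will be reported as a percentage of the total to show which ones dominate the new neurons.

1. Run qPCR for biologically expected miRNAs, especially miR-124. For unknown reasons, this panel can miss it even when qPCR suggests it dominates, inflating every other share.
2. Include two anchors that both platforms detect well, such as miR-302a and miR-96, to link the scales.
3. Calculate missed counts = anchor counts × 2^(anchor Cq − target Cq), assuming near-doubling and comparable assay responses.
4. Average across anchors, insert the value, and recompute shares, because the total changes.
5. Label it a qPCR-derived estimate. Assay responses can differ, so calibrate with synthetic RNA standards before claiming percentages or ranks.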